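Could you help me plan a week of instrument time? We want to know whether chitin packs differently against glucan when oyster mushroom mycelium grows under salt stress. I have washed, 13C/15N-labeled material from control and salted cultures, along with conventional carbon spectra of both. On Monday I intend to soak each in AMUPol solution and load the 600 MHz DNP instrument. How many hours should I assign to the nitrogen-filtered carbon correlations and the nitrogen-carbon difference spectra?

Your timetable depends on replacing Monday's soak with grinding. Soaked mycelium can remain unenhanced indefinitely, probably because the radical stays too far from the wall polymers. Losing a 30-fold gain turns one hour of averaging into over a month.

For each culture, combine about 5 mg of moist mycelium with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), and grind for 10–15 minutes. Load about 3 mg into a 3.2 mm sapphire rotor.

At about 100 K, measure each sample's microwave on/off cross-polarization ratio and buildup time at 99–105 ppm. Aim for roughly 30 and 3–5 seconds, although these benchmarks come from just one species. Regrind if only the solvent is well enhanced. If nothing is, check the radical and microwaves.

Once both pass, provisionally allow each sample several hours for the correlation and about a day for the difference spectrum. Before attributing changes to salt, repeat your conventional spectra on ground material to check for structural damage.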